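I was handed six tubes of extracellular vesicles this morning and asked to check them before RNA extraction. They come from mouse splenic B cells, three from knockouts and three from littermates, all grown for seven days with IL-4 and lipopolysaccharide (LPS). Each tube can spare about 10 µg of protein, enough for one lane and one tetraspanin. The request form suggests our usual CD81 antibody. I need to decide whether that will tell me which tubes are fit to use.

These vesicles are shed during culture, and the stimulus shapes which tetraspanins a blot will find in them. After a week in IL-4 alone, CD9 is reliably detected while CD81 and CD63 are not, so a CD81 requirement could make me discard good material. With such cultures I would switch to CD9. However, all six of mine received LPS, and with LPS present CD81 gives a strong band. The requested antibody is therefore suitable. I will blot for CD81 as usual, with a medium control and a calnexin check for debris.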